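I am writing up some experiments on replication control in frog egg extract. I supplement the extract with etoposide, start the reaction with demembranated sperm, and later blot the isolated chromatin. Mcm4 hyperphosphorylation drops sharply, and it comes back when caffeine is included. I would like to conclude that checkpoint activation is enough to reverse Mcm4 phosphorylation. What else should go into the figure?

Repeat the experiment with etoposide added about half an hour after the sperm, once microscopy shows nuclei. Your present order traps topoisomerase II during decondensation, which stunts nuclei and reduces bound Cdc7 independently of the checkpoint. Because Cdc7 usually has capacity to spare, your drop probably needs that reduction as well as checkpoint-driven dephosphorylation. Caffeine rescue establishes only that the checkpoint is necessary.

Not every lab sees the same pattern, so show both timings, with and without caffeine, and include Cdc7 blots. If late dosing activates the checkpoint but preserves Mcm4 hyperphosphorylation, withdraw the claim that activation is enough.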